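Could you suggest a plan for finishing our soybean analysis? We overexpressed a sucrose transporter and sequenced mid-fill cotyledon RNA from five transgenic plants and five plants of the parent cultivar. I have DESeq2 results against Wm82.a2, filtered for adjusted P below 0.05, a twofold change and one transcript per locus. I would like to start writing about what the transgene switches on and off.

Separate out the ribosomal DNA models before you write. Wm82.a2 treats dozens as ordinary genes, so unequal rRNA carryover could push them through all your filters together, supplying perhaps a quarter or more of either list.

1. BLAST all annotated transcripts against nuclear and organellar rRNAs, whatever their descriptions say.
2. Flag hits near or above 90% identity across 100 bases. That cutoff is only a starting point, so review close calls.
3. Repeat DESeq2, including normalization, without those rows.
4. Give both sets of up and down counts, and base your discussion on the cleaned lists.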